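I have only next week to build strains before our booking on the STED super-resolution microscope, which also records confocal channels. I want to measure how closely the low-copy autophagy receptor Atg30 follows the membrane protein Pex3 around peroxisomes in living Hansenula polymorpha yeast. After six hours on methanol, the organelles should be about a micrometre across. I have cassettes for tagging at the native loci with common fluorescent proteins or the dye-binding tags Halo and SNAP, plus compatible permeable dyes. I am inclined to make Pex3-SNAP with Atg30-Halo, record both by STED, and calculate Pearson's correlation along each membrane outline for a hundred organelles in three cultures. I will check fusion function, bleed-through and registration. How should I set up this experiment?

Atg30 is the limiting signal, so I first want to know how many photons each stretch of membrane can supply. A one-micrometre peroxisome has an outline of about 3.1 micrometres. That gives roughly fifty independent segments at 60 nm resolution, or twelve at a confocal resolution of 250 nm. STED gains its sharpness by suppressing emission and adds bleaching, so a scarce receptor could leave many segments nearly empty. Pearson's correlation assumes that the variation along each trace is real. If three quarters of Atg30's variance is noise, a true correlation of 0.8 falls to 0.4 even with a perfect Pex3 image. A hundred organelles would only make that underestimate more precise.

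Labelling adds to the problem. Yeast export many dyes, even permeable ones, and SNAP often labels less well than Halo in living cells. The proposed strain needs both reactions to work, with little time to rebuild. Incomplete labelling would make both rings patchier, and checks of function, bleed-through and registration would not reveal it. A fluorescent protein avoids dye delivery for the scarce partner.

Would confocal detection sacrifice too much? Twelve segments can still show whether Atg30 gathers in Pex3-rich regions, although they cannot establish association at tens of nanometres. Organelle movement seems manageable with small fields and rapid successive scans.

I would build Pex3-Halo with Atg30 fused to your brightest monomeric green protein. Record Atg30 confocally first, then Pex3 by STED with a far-red dye. Use the sharp Pex3 image to trace the membrane, blur it to the confocal resolution for the correlation, and summarise by culture. I am moderately confident that this is likelier to give an interpretable answer than dual STED, at a scale of about 250 nm. Include cells without the green tag, because methanol-grown peroxisomes are packed with flavin-containing alcohol oxidase that may add background. Also take two quick Atg30 frames, since their agreement will tell you whether a weak correlation with Pex3 reflects biology or too few photons.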